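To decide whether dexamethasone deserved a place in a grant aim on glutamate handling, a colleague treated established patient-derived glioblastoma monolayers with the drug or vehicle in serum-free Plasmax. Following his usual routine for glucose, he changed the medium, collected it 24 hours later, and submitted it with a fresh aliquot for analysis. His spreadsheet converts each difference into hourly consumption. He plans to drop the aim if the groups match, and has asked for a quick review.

A quick verdict of "no effect" could discard a real drug response. These cultures can strip the medium of its roughly 100 µM glutamate in about 3 hours and then sit near zero for the other 21. Treated cells could finish well ahead of controls, yet both would show identical consumption the next day because both used everything. Dexamethasone can speed clearance in lines rich in the transporter SLC1A2, so the risk is relevant here. Any spreadsheet rate based on exhausted medium is merely a lower bound, potentially eightfold or more too low.

The decision should wait for a repeat that catches glutamate while it is still falling.

1. Keep the same density and volume, and sample drug, vehicle and cell-free wells at 0, 0.5, 1, 2, 3, 6 and 24 hours after the change.
2. Remove any cell-free trend and fit each group's early, near-linear decline, excluding points at the assay floor.
3. Multiply each fall in µM per hour by the mL of medium, then divide by mg of cell protein. Compare the groups on these rates, in nmol per hour per mg.
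4. Divide the initial concentration by each hourly fall to estimate when each group runs out. Expect this time to lengthen roughly in proportion to medium per cell.
5. Confirm that several fitted points are well above the detection limit and that deleting the final one hardly moves the slope. If not, collect sooner or increase the volume.
6. Assay glutamine in the same samples, as its release would be consistent with conversion of glutamate.

He should use the vehicle curve to check that rapid depletion occurs in his hands. Support for it is narrow and results differ among laboratories, and the timing may not carry over to sparse cultures, larger volumes or spheroids.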